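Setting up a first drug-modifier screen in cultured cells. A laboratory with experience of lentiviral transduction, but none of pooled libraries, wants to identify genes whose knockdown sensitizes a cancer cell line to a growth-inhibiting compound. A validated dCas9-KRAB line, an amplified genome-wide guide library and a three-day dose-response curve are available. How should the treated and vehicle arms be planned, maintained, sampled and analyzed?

Split one transduced population into vehicle and drug arms, with three replicates each, and treat for about ten doublings at a dose that slows growth by 20 to 30%. Stronger killing favors resistance hits and obscures sensitizers.

1. Pilot the dose for two weeks. Three-day curves often underestimate cumulative effects, so test several concentrations around and below the IC20 at the intended density and passage schedule. Aim for two or three fewer doublings than vehicle overall.
2. Sequence the plasmid pool to check representation, then package it and titer the virus on the screening line.
3. Transduce to about 30% infection with at least 500 infected cells per guide. For 100,000 guides, that means starting with about 170 million cells.
4. Select, allow recovery, and freeze baseline pellets and viable backups around day seven. Then split into arms.
5. Passage every two or three days, retaining at least 50 million cells per replicate. Refresh the drug, match the solvent concentration, avoid confluence and record doublings. Freeze pellets of the same size at each passage, since earlier samples can rescue an overly harsh screen.
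6. Harvest at similar cumulative doublings, which helps stop general growth defects from appearing drug specific. Amplify about 330 µg of genomic DNA per sample, more for aneuploid lines, across parallel PCRs. Sequence to about 500 reads per guide.
7. Confirm that essential genes drop out in vehicle relative to baseline, nontargeting guides remain stable and replicates agree. Then compare drug directly with vehicle using DrugZ or MAGeCK, favoring genes with several concordant guides and a false discovery rate below 0.05 to 0.1.

Validate hits with two individual guides each, measuring knockdown and competitive growth with and without drug.

If culture capacity is limiting, two well-covered replicates or a smaller sublibrary are better than thin coverage. For a strongly cytotoxic compound, short pulses separated by recovery are often easier to control than continuous exposure.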